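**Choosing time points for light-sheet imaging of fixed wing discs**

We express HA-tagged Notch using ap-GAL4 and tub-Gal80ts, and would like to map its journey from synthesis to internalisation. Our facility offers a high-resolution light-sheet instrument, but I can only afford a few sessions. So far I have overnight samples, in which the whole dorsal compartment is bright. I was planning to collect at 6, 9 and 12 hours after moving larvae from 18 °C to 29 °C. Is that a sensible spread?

**Best answer**

Spend your first session on a two-hour induction. You might expect an empty disc that early, but Gal80ts release can already yield detectable protein in lone cells scattered through the driver's domain. Their Notch is still in endoplasmic reticulum puncta around the nucleus, so you can chase it from the beginning, one cell at a time. With six hours or more of continuous induction, the earliest molecules will have moved on while new ones keep appearing behind them.

Keep the larvae at 18 °C until you give the two hours at 29 °C. Dissect and fix some at once, and put the remainder back at 18 °C for later collection.

Survey the dorsal compartment at high magnification, recording the entire depth of the epithelium. A low-power overview or an apical slice could easily miss these cells. Ventral tissue gives you the background level. Use a briefer pulse if the positive cells touch, or a longer one if a thorough search finds nothing.

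Then verify each stage:

- With no chase, the perinuclear dots should match Calnexin. Appearance alone will not distinguish them from endosomes.
- After one hour, look for Golgin84 overlap on the apical side of the nucleus.
- After two hours, expect the entire apical membrane to be labelled. Endogenously tagged Notch makes a useful comparison, but do not wait for a honeycomb, which takes much longer induction.
- After four hours, look also for Rab5 or Rab7 endosomes and overlap with a DNA stain. Nuclear signal from an intracellular tag suggests cleavage, although target genes may show no response yet.

Check that the stages appear in that order. If you add a mutant, use the same insertion site as the wild type, and expect to detect only large trafficking defects.

This schedule is a qualitative guide from hh-GAL4, and it assumes an 18 °C chase. Calibrate it for your driver on an ordinary confocal before booking the rest.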